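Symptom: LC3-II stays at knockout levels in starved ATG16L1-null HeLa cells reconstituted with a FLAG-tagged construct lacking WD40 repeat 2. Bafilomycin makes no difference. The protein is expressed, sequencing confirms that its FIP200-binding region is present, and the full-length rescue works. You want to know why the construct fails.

The likely cause is a broken propeller. One missing repeat can stop lipidation and FIP200 binding despite the retained site, leaving bafilomycin no LC3-II to protect.

Try deleting the entire domain, which is usually less disruptive. At matched expression, follow starvation for 0, 1, 3, 6 and 12 hours, with and without bafilomycin. Recovery implicates the leftover repeats. A late band does not prove full rescue, because induction may lag by hours and basal turnover may remain low. Check the latter by unstimulated pulse-chase. Published findings differ, so confirm both defects locally.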